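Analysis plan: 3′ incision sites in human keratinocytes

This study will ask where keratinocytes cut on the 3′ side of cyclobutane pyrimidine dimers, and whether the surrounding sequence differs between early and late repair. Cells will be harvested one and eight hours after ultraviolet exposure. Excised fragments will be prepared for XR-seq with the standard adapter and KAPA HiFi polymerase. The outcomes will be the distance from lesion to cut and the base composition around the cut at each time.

Read ends will not all be accepted as incisions. In human dimer libraries, the genome immediately after short reads matches the first three bases of the 3′ adapter far above chance, and short reads carry an excess of lesions unusually near their 3′ ends. The likely source is PCR mispriming, after which insert bases are trimmed as adapter. An unfiltered analysis could therefore distort both outcomes, shortening the distances and creating an apparent sequence preference.

1. Reads will be trimmed and aligned with enough mismatch tolerance to retain the C-to-T changes that locate lesions.
2. For every alignment, we will extract the three reference bases directly beyond the 3′ end. For minus-strand reads, these are the three bases below the lowest aligned coordinate, reverse-complemented.
3. Any read whose extracted bases equal the adapter's first three will be excluded, regardless of length. This is the principal safeguard. Alignment scores offer no protection because truncated reads still map, and a size threshold cannot cleanly separate them from real products of about 22–30 nucleotides.
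4. Background sites will undergo the identical exclusion. The rule also removes chance matches, so an unfiltered background would make that triplet seem to be avoided.
5. Among retained reads with a C-to-T mismatch at a dipyrimidine, we will count the nucleotides from the lesion to the 3′ end and compare the distributions between harvests.
6. At each position around the retained ends, base frequencies will be divided by those of the filtered background.

We expect a large reduction in anomalous short reads, with some remaining enrichment for the adapter's first two bases. Any such motif will be reported as suspect. We will not tighten the rule to two bases, which would sacrifice many more reads for little benefit. All primary comparisons will use the set filtered on three bases.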